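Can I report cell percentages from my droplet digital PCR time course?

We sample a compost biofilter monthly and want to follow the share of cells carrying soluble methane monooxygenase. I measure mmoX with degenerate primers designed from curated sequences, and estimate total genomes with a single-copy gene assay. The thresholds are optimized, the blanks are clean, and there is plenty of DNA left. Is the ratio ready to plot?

Assay the required partners mmoY and mmoZ first. Like a short sequencing match, a positive droplet recognizes only part of a gene, and degenerate primers may amplify relatives with other functions. Clean blanks cannot exclude this background, which can swamp a rare target and even reverse its trend.

For each subunit, divide its concentration by copies per carrier and by total genome concentration. Sequence the amplicons as well. Report a percentage once all three give similar values, matching lineages and the same monthly pattern. Otherwise, show every estimate, since primer mismatches could also depress the lowest.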